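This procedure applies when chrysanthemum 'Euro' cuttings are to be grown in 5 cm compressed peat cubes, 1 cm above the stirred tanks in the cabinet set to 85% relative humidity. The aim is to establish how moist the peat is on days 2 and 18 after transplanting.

1. Inspect roots in place, because lifting can create bundles.
2. Class each cube as having no immersed roots, separate roots or a continuous wet bundle. Hanging clear does not guarantee dryness: fresh transplants can hold under 30% water, but bundled cubes can exceed 70%.
3. Oven-dry spares from each class present on both days, since age may matter too. Percent water is 100 × grams lost / 125 cm³.
4. Report every class's frequency and moisture by day, because one mean hides the spread.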